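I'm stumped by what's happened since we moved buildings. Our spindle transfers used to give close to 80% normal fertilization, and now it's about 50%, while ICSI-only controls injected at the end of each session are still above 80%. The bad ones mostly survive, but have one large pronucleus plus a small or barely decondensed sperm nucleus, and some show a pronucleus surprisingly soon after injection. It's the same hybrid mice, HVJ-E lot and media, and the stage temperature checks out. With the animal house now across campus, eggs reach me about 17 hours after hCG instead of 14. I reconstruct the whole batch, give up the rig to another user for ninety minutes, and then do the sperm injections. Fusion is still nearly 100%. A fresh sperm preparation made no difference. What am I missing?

Your eggs are most likely activating before the sperm goes in. At 17 hours after hCG they are much easier to activate than at 14, so manipulation and fusion can trigger them even with HVJ-E, and the ninety-minute wait gives them a head start. The maternal pronucleus then forms early, while the sperm misses the metaphase cytoplasm it needs to decondense properly. Your controls are equally old but never get that trigger.

Restore collection to 13 to 14 hours by moving the hormone injections later, keeping their spacing and giving hCG before the endogenous LH surge, or by fetching the eggs earlier. Then reconstruct in batches of about ten and inject each 30 to 60 minutes after fusion, before handing over the rig.

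Also try reversing the order, which removes the wait for sperm. Inject a few intact recipients, move them straight into about 1.2 µg/ml cytochalasin B for 5 to 10 minutes, then exchange spindles, fuse promptly and wash thoroughly. This can bring fertilization close to ICSI-only levels, but results vary between labs, so compare both orders on eggs of matched age.

To confirm premature activation, leave some reconstructed and intact eggs uninjected on your current schedule. Second polar bodies within a couple of hours, or pronuclei by six, mainly in the reconstructed group would settle it. Also inspect eggs just before ICSI and set aside any already extruding a second polar body.

If younger eggs still activate, check for cooling on the trip across campus and use a 37°C carrier. After that, try calcium-free medium for manipulation and fusion in your original order, returning to normal medium for recovery and ICSI. Adding artificial activation won't help, since these eggs are already activating.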